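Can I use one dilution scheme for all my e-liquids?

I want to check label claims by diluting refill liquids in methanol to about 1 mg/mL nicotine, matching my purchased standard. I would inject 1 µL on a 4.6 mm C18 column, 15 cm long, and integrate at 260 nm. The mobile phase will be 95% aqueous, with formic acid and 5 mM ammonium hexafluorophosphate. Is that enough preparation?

Make your dilutions in mobile phase, and prepare the standards in it too. That keeps nicotine peaks reproducible at your salt concentration.

With 5 mM hexafluorophosphate, the methanolic injection you propose gives distorted peaks that won't repeat, even though it is less than a thousandth of the void volume. Matching the samples to a methanolic standard just exposes both to the problem.

If you need to use the purchased solution as supplied, either inject 0.5 µL throughout, which halves the load, or increase the salt in the aqueous component to 20 mM, which lengthens retention. Each avoids the distortion.

To confirm things on your column, overlay several injections of the top standard in your chosen solvent and volume. Look at shape as well as area. If you kept methanol, compare with the same load in mobile phase. Should even the mobile-phase peaks be poor, the solvent isn't the whole story, so try more salt or a smaller injection and check again.

Since you are diluting the liquids anyway, go with mobile phase.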